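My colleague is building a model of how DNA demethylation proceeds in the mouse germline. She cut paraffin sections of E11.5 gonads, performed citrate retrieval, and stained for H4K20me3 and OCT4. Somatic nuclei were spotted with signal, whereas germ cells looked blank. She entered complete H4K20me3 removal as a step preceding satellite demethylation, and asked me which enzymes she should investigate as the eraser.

The enzyme search should wait, because routine fixation can make reduced H4K20me3 look absent specifically in these germ cells. Normal somatic staining cannot exclude this, and citrate retrieval alone does not prevent it. Additional fixation preserves the signal. She should prepare cryosections, wash them in PBS, post-fix for 30 minutes at 37 °C (4% paraformaldehyde is reasonable), and stain without retrieval. She should then check drying-down nuclear spreads from fresh gonads. Complete removal belongs in her model only if both preparations show it, and she should expect a clear reduction with some mark remaining.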